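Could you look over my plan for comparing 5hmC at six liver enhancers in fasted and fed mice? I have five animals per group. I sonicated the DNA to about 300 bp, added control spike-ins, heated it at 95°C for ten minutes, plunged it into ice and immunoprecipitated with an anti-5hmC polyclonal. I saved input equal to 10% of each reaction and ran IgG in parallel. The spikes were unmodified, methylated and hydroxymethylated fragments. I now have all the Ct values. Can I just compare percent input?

Yes, percent input is appropriate here. The time to worry is when the antibody meets intact duplexes. Then hmC facing plain C can be recognized far less well than hmC facing mC or hmC, so recovery can change without any change in hmC content. You heated and snap-cooled the fragments before adding antibody, which separates the strands and removes that influence. Go ahead as follows.

1. Inspect the qPCR. Technical replicates should agree, each melt curve should show one product, and primer efficiencies should be near 100% for the formula below.

2. Adjust for the input fraction. Subtract log2(10), or 3.32 cycles, from each input Ct. This assumes that input and precipitate were eluted and diluted alike.

3. Calculate percent input as 100 × 2^(adjusted input Ct − IP Ct) for every enhancer and spike in every animal. Do the same for the IgG tubes.

4. Read the controls. The hydroxymethylated spike should be recovered far better than the other two, and similarly across tubes. Repeat any precipitation in which it failed. Treat enhancers that sit near their IgG values as below reliable detection.

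5. Average technical replicates so that each mouse contributes one value per enhancer. Your sample size is five per group, however many wells you ran.

6. Compare fasted and fed animals on log-transformed recoveries, for example with Welch's t-test, and adjust for testing six enhancers. Report fold changes with confidence intervals and plot the individual animals.

Describe the outcome as relative 5hmC enrichment around each amplicon. It is not the percentage of cytosines modified, and it cannot tell you what lay across from each hmC, because that information went when the strands parted. Your question needs neither, so the data you have are the right ones to analyse.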